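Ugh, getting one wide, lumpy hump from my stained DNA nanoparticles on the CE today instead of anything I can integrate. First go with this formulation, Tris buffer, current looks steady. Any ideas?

My best bet is that the particles are sticking to the capillary wall or aggregating in the run buffer. Steady current makes bubbles or a blockage unlikely. Intact nanoparticles do give broader peaks than DNA, though, so some of that width may be real.

Start by injecting stained DNA alone. If that's ugly too, replace the buffer and recondition or change the capillary. If it's sharp, work through these:

1. Wall adsorption is likely if the hump tails, shifts or shrinks over repeat injections, especially with cationic particles on bare silica. Use a neutral coated capillary or a dynamic coating such as 0.5 to 1% PVP, and rinse between runs. Coating suppresses electroosmotic flow, so check your polarity.
2. Overlap is likely if the DNA alone arrives inside the hump. Under normal polarity with pressure, plasmid can migrate with stained lipid nanoparticles, even in a method that resolves mRNA. For plasmid in lipid particles, try a neutral coating and reversed polarity, starting around −10 kV with 0.6 psi forward pressure. Free DNA should come out well ahead, but confirm with a spike, since formulations may differ.
3. Aggregation tends to give lumps or spikes that move between runs. Compare DLS in formulation buffer and in run buffer with dye. If size rises, try less dye, a more dilute sample or a pH nearer the formulation's. Mix gently rather than vortexing.
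4. Overloading or a salty sample is the cause if a fivefold dilution in run buffer sharpens things. Keep that dilution and start with a small pressure injection, around 0.5 psi for 5 seconds.
5. Uneven staining or dye disrupting the particles shows up as a shape that changes with dye level or incubation. Try a tenfold range of dye, hold staining at 15 to 20 minutes, and include dye in the run buffer.

The quickest next step is that fivefold dilution injected three times, with DLS running alongside. If the same lumps return at every dilution, you probably have overlapping free DNA or a mixed population, which is common in a first formulation. Spike in free DNA to see whether one of them grows.

A reproducible hump can still be integrated over a fixed window, provided free DNA is resolved. If you just need encapsulation today, use PicoGreen with and without a releasing agent, such as Triton for lipid particles or heparin for polyplexes.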